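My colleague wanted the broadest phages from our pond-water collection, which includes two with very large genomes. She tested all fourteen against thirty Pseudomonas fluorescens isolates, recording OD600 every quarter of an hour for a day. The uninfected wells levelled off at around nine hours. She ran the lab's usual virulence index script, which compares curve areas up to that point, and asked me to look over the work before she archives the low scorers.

Nothing should be archived yet, because the script ignores fifteen hours of her data. A phage that begins clearing wells at hour eleven gets the same score as buffer, however many isolates it kills. Some jumbo phages act this late. The evidence is narrow, so her own curves must settle whether these two do.

She should recompute every pair as R = infected area/same-isolate control area, taking both from infection to 24 hours. An isolate is a hit below 0.8, provided replicate controls do not stray that far. Speed belongs in another column, as the time when the running area ratio first drops under 0.8. Regrowth is little cause for worry, since a long setback in growth still removes plenty of area.

Next she should plot the pairs on which the two scorings disagree, and try a longer incubation if any are still declining against their controls. Hits need confirmation by dilution plating, with 0.3% top agar for the large phages. Slow phages that cover otherwise missed isolates should stay on her shortlist.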